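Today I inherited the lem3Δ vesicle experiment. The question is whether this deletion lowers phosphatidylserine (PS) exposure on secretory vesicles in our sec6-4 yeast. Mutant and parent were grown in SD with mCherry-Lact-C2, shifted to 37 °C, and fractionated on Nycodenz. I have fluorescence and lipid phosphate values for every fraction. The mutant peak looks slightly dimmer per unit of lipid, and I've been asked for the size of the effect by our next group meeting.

I can't call this a small effect until I know how bright vesicles are without PS. In SD they might keep some two-thirds of the parent's signal, making the true loss triple the apparent one. That number is shaky, and values from other media won't transfer. I'll rerun both strains beside PS-free sec6-4 cho1Δ expressing our probe, all in SD plus 1 mM ethanolamine. For each independent preparation, I'll subtract its fluorescence per phospholipid from both the mutant's and the parent's, then divide the mutant remainder by the parental remainder. I'll present that fraction with its uncertainty.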